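A wheat geneticist would reasonably expect a chromosome-deletion line to lack all the DNA in its missing segment. Yet one standard line still tests positive for some of it, perhaps because pieces moved elsewhere in the genome. Markers mapped with it land in the wrong place.

Drug testers likewise trust the usual dengue mouse, which has no interferon receptors. A host-directed antiviral that works in normal cells can fail in this animal, possibly for want of interferon signaling. In each field, the stock's own oddity becomes the result.

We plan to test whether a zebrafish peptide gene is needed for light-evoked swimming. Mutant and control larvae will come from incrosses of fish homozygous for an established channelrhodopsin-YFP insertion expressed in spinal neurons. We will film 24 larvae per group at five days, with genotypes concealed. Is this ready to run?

Not before the parts are matched:

- **Unexamined stock:** the deletion line, the mouse, and the homozygous fish.
- **Its contribution:** retained DNA, a missing pathway, and conceivably damaged neurons.
- **False conclusion:** a wrong location, a useless drug, and a peptide needed for swimming.

The fish are only under suspicion, but a worm equivalent is known. In C. elegans, homozygous *wzIs30* channelrhodopsin disturbs HSN neuron development in some animals, by an unidentified route. Matched controls may not compensate if the mutant is more sensitive, so heterozygotes are assayed and every genotype is imaged.

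Because the suspect is the tool, vary its dose first. Mate insertion-homozygous males to otherwise identical nontransgenic females, for mutants and controls alike. Compare spinal neuron morphology and spontaneous swimming at both doses in each genotype. If only homozygotes are abnormal, run the experiment on light-responsive heterozygotes.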